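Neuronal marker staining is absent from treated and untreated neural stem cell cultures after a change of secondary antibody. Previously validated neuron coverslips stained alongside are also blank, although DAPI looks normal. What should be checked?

The new secondary is the likeliest cause, most probably a mismatch with the primary or the imaging channel. Blank validated neurons point to a detection failure, so this run says nothing yet about differentiation. Check in this order:

1. Confirm the target species and isotype on the vial. The secondary must recognise the primary's host, and subclass matters: anti-mouse IgG1 will miss an IgG2a primary such as TUJ1. Chicken primaries need anti-IgY. Replace it if it doesn't match.

2. Match the fluorophore to the microscope. Normal DAPI only validates that channel. Alexa Fluor 647 is essentially invisible through the eyepieces and needs a camera and far-red settings. Also make sure the conjugate isn't HRP or biotin, and image an old positive slide with the same dye if available.

3. Check preparation and storage. Most fluorescent secondaries work at 2 to 4 µg/ml, typically 1:500 to 1:1,000, for an hour at room temperature. Incorrect reconstitution or repeated freezing and thawing warrants a fresh vial.

4. Check the blocking solution. An anti-goat secondary will be mopped up by goat serum and can react with bovine IgG in milk or BSA. Use 5% serum from the secondary's host.

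If the labels don't reveal the problem, stain spare validated coverslips with the same primary and compare the old secondary, or a borrowed working one, against the new, including a no-primary control. If only the old one works, replace the new one. If both fail, try a fresh primary aliquot and confirm permeabilisation, usually 0.1 to 0.3% Triton X-100 for ten minutes.

The experimental coverslips can probably be rescued, because the primary should still be bound. Keep them in PBS at 4°C, or soak them off the slides in PBS if they are in aqueous mountant, then wash and apply the correct secondary. Try a blank neuron control first, and repeat the primary overnight if the signal is weak.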